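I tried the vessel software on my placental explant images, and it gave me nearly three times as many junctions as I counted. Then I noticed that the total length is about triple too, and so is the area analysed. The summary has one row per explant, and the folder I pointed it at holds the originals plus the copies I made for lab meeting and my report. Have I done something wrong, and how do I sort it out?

The software has almost certainly analysed the copies too and summed them into each explant's row. Tripled area is the giveaway, since oversensitive detection wouldn't enlarge the area analysed. It's easily fixed.

1. Check the log or per-image output for repeated images.
2. Copy only the originals into a fresh folder with no subfolders, and check the file count.
3. Rerun with the same settings, saving the results elsewhere. Don't just divide by three, because resized, compressed or annotated copies measure differently.
4. Compare a few detection overlays with your hand counts. Small differences are normal.

If the totals stay high, run one image alone and compare its area with the known field size, checking the pixel calibration and whether the three colour channels are being counted separately.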